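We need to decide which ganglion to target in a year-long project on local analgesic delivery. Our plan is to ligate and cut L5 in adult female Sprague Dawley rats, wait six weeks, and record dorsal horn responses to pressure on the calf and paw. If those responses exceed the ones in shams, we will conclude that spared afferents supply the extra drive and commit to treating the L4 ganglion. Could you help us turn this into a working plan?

Your choice of ganglion depends on knowing which root delivers those responses, and at six weeks L5 is a candidate too. In these rats, cut L5 axons detour around the ligature and rejoin the sciatic nerve. They conduct by two weeks, reach the paw in three to four, and have robust mechanical fields below the knee by four. You could end up crediting L4 with L5 input.

First, decide whether you want anatomical evidence of paw reinnervation. If so, give 10 µl of Fast DiI, at 5 mg/ml in DMSO, under the paw skin right after transection, and examine the L5 ganglion for labeled neurons at the end. Labeling lags behind conduction, so it cannot certify disconnection.

Second, expose the ligature at six weeks under a dissecting microscope. Search its ventral aspect, just proximal to the knot, for a translucent or whitened strand running to the sciatic nerve.

Third, and most important, free the stump with all its regrowth and re-cut at the original injury site immediately before recording. Evoked L5 responses are abolished, so the remaining responses to pressure come through spared afferents.

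Fourth, for any rat you want to count as disconnected without re-cutting, show that sciatic stimulation excites the L4 root and leaves L5 unresponsive. Use terminal recordings of 30–50 µm filaments covering most of the L5 dorsal root.

Finally, take care in moving from responses to targets. Re-cutting also eliminates almost all spontaneous L5 discharge, which may change spinal excitability, so any drop afterward is not a clean measure of evoked L5 input. Which afferents carry late withdrawal remains unresolved, but the injured nerve does influence it: GAP43 knockdown in the L5 ganglion, or semaphorin 3A at the stump, reduces mechanical hypersensitivity before axons could reach the paw.

Judge L4 on the recordings made with L5 interrupted, and keep the L5 ganglion on your shortlist.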